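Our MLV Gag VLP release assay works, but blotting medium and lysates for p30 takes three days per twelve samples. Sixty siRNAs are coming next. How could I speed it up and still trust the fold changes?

I'd move to 96-well plates and measure p30 with an MLV p30 ELISA, keeping blots for the hits. That needs no new construct, and sixty siRNAs in triplicate become a few days of readout.

1. Reverse transfect siRNAs at 10 to 20 nM, introduce Gag a day later, and change the medium the following day for a 16 to 24 h collection.
2. Clear the medium by spinning or through a filter plate, and lyse both medium and cells in detergent.
3. Check first that the kit detects your Gag, since unprocessed precursor can read poorly. Run a dilution series, then compare a dozen samples with your blots.
4. Calculate release as medium Gag divided by medium plus cell Gag, correcting for volumes, and normalise to nontargeting controls on each plate.
5. Include a late-domain mutant or dominant-negative VPS4 as a release-defective control, plus a viability readout, because dying cells leak Gag.
6. Gag outside particles can shrink fold changes. This may not affect your system, so compare medium and pellets (23,000 g, 3 h) once for the nontargeting and release-defective controls. If the pellets show a much larger effect, keep modest hits and take their fold changes from pellets.
7. Run three independent transfections, then confirm hits with a second siRNA, a knockdown check and blots of pelleted VLPs.

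If the kits cost too much or miss the precursor, dot blot with your current antibody and a dilution series on each membrane, provided mock lysate is clean. For repeated screens, HiBiT-tagged Gag reads in minutes and is worth the cloning, once you've shown it buds normally.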